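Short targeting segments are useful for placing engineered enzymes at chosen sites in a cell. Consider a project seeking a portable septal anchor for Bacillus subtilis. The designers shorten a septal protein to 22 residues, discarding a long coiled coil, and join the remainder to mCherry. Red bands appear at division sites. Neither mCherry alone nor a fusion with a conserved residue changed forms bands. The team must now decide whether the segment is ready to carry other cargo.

Before treating the segment as portable, test it on a strictly monomeric fluorescent protein and on dimerizing versions of that same protein. Although classed as a monomer, mCherry appears to associate weakly with itself in bacteria. Two feeble anchors held together may bind where one cannot, so the tag could be doing the work of the discarded coiled coil. A monomeric enzyme would provide no such help. The existing controls cannot reveal this, since they show only that the segment is necessary.

1. Fuse the segment to superfolder GFP with lysine or arginine at position 206. Verify the plasmid, because the original protein has valine there.
2. Make two dimerizing counterparts, one with alanine at 206 and one with the N149Y substitution. Keep the linker and tagged end unchanged. Agreement between them argues against a quirk of either mutation.
3. Express every tag alone, and confirm that the full-length protein reaches the septum with the monomeric tag.
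4. Check by immunoblot that the fusions are intact and similarly abundant, since higher concentrations favor weak association.
5. Divide cells with septal signal by all fluorescent cells, counting about 100 in each of three cultures.

If the monomeric fusion localizes, the anchor needs no added dimerizer, though it may self-associate. If only the dimerizing fusions localize and the free tags are diffuse, it is sufficient when dimerized. Check that conclusion by adding a leucine zipper to the monomeric fusion and looking for restored bands. If only mCherry works, the result is tag-dependent and its cause is unknown. Test the activity of the final enzyme fusion separately.

Direct evidence for this artifact is narrow and comes from Escherichia coli. Its frequency in Bacillus is unknown, so let the comparison decide for this anchor.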